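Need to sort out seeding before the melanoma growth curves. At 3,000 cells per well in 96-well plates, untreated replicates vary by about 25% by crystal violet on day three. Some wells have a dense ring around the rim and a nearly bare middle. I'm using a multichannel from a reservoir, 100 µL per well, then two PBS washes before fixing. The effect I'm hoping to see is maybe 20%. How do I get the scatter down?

My first change would be to leave the freshly seeded plate on a level surface at room temperature for 30 to 45 minutes before incubating it. Swirling and convection while cells settle can carry them to the rim. Use 150 to 200 µL per well, don't swirl or tap, and fill the outer wells with PBS, using only the inner 60.

The other strong suspect is washing, which can strip the middle of a well and leave a ring. Photograph a few wells after attachment, just before washing and after staining. An early ring means seeding, whereas a centre that empties later means wash loss. In that case, skip the PBS and add formaldehyde straight to the medium to about 4% for 15 to 20 minutes, pipetting slowly down the wall. If the line is very loosely attached, coat with collagen or poly-D-lysine.

Cells also settle in the reservoir within minutes, which changes the number each well receives. Start with a true single-cell suspension, remix before every row or two, prewet the tips and check that all channels draw equally. Trends in dispensing order suggest settling, while one consistently odd row or column suggests a bad channel.

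Stain with 0.1% crystal violet for 20 minutes, rinse evenly and dry. Then dissolve the dye fully in 100 µL of 10% acetic acid with shaking before reading at 590 nm, because a reader sampling the centre of an undissolved ring gives misleading values.

Try this on one untreated plate at 1,500, 3,000 and 5,000 cells, washing half and fixing half directly. Choose a density that stays below about 80% confluence on your last day, and aim for a CV of 10% or less. At that level, six wells per condition, repeated in at least three independent experiments, is a reasonable design for a 20% effect. If the scatter stays above 15%, move to 24-well plates or count stained nuclei across whole wells.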